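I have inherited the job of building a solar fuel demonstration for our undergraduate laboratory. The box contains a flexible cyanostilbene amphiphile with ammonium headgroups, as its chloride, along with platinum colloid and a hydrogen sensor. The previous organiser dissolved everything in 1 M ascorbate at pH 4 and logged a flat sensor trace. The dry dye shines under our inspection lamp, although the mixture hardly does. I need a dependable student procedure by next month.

The lost glow suggests freely moving molecules, whereas I need aggregates. All that ascorbate can keep them dissolved, and chloride helps little, because the anion's identity matters. I will titrate sodium iodide into this exact medium, trying around 25 mM, until fluorescence yield levels off and microscopy shows particles. Iodide still allows platinum to make hydrogen. Students will add it quickly without heating, since annealing can sacrifice about nine tenths of the activity. Those numbers come from another dye family, so I will first compare hydrogen output with and without salt.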